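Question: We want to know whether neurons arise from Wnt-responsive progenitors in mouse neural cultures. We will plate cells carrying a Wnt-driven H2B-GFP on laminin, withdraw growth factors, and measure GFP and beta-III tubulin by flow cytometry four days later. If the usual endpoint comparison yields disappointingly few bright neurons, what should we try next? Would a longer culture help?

Best answer: You are asking a protein made in one cell state to testify after the cell has entered another. Its survival may depend on that very transition, in which case the evidence disappears selectively from the cells you care about. Should young neurons clear the tagged histone faster, you would underestimate their Wnt-responsive ancestry, and waiting longer would make matters worse.

I can't say that neurons do this, but B cells give grounds to check. Their H2B-Venus Notch signal is not simply past activity halved at each mitosis. Cells further toward plasma cell fate are more often dim even in the same generation, for reasons not yet established. Roughly half of marginal zone B cells are also dim from the outset, despite high levels of the Notch target Hes1, and look more poised to differentiate.

So next, sort bright and dim progenitors and measure Axin2 in each. Culture them separately with a far-red division dye, and count the neurons each produces. Check background-subtracted GFP against one halving per division, using generations predicted to remain detectable. Neurons from bright founders falling below that line would point to accelerated loss.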